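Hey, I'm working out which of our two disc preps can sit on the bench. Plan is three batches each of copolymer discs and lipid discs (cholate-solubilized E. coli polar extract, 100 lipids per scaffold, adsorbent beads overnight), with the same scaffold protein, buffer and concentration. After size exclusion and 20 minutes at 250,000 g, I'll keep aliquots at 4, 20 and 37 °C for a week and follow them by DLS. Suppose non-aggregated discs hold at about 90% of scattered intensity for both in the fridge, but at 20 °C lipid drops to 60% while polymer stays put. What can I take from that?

One thing to consider is whether E. coli polar extract makes an easy opponent. It is rich in phosphatidylethanolamine, which favours curved structures, and its discs may well be less stable than phosphatidylcholine discs. That could account for a good part of the gap, and it would matter if you claimed that polymer beats lipid discs in general. But you're choosing between these two preps, so any weakness of that lipid is part of what you want to measure.

I'd also ask whether the lipid prep simply carries over vesicles or aggregates from assembly. Size exclusion and the hard spin should remove most of those, and both preps hold at about 90% in the fridge. Carryover would appear in the cold aliquots too, so it doesn't explain a change that develops only on warming.

The size of the drop needs some care, because DLS weights large particles heavily. As a rough guide, a compact aggregate five times the diameter of a disc scatters about a hundred times more per unit mass. Going from 90% to 60% of intensity could therefore involve only a few percent of the material, or less. That changes how much damage you infer, but not the ranking, since the same sensitivity makes the unchanged polymer signal good evidence that little aggregation occurred.

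You can take it that your polymer discs resist aggregation better than your E. coli lipid discs at 20 °C, and that they are the prep to leave on the bench for up to a week in this buffer and at this concentration. Keep the lipid discs at 4 °C, where both are fine. Report the result as a share of scattered intensity, without implying that a third of the lipid discs were lost. If you later load a membrane protein, its activity will need its own check.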